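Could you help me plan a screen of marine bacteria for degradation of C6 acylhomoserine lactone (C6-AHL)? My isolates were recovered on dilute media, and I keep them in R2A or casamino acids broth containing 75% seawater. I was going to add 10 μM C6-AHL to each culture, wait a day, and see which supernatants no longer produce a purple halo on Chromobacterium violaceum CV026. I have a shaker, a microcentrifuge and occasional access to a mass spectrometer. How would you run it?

Make one important change: move the grown cells into phosphate-buffered saline (PBS) before they receive the AHL. Both of your broths can abolish the halo on their own over a day, so your entire collection could look like degraders. You can check this by incubating AHL in uninoculated broth. If a broth does keep a strong halo, you can skip the transfer for it.

The reason for the effect has not been established, so pH adjustment alone may not cure it. Marine broth can work, but your isolates may not grow there.

1. Start with a trial of AHL in PBS alone under the conditions below, and make sure it yields a strong halo.
2. Let each isolate grow in its preferred broth for roughly a day, or until cloudy.
3. Spin 0.5 mL for 5 minutes at 7,000 × g. Remove every drop of broth, preferably following with one PBS wash.
4. Take up the cells in 0.5 mL of 1× PBS containing 10 μM C6-AHL (2 μg/mL).
5. Shake at about 150 rpm and 30°C overnight, for at most 24 hours. Include cell-free PBS both with and without AHL.
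6. Make sure the pH ends below 7.5, as alkali itself inactivates the signal.
7. Cover LB agar with 5 mL of 0.7% soft agar containing overnight CV026 at 1:100. Spin out the cells, put equal supernatant volumes in 6 mm wells, and allow 24 hours at 30°C.
8. Call diminished halos hits only if your incubated AHL control is plainly purple. Be suspicious if almost everything is positive.
9. Repeat hits with cells killed for 15 minutes at 100°C. Loss that persists suggests adsorption or heat-stable activity.
10. Extract hits with ethyl acetate for liquid chromatography with mass spectrometry. Percent loss equals 100 × (1 − sample signal / incubated control signal).

You may miss isolates whose enzymes were poured off with the broth, or which need more salt than PBS provides. If you try a saltier buffer, test it without cells first.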